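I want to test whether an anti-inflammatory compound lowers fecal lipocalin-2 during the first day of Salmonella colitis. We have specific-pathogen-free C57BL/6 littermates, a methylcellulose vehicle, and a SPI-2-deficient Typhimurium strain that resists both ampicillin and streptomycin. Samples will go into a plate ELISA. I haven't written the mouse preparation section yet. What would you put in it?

You are measuring a reduction, so your preparation must produce something to reduce. When that preparation works by disturbing an ecosystem, getting the new organism established is only part of the task. Different disturbances leave different neighbours, and the host's reaction can vary with them.

For you, the disturbance is the antibiotic. Streptomycin is conventional, but with a SPI-2 mutant it can give heavy colonization and near-baseline lipocalin-2 at 24 hours. Having SPI-1 is no assurance against this. Your vehicle group would sit at the floor, and a useful compound would look inactive.

Write in ampicillin, which gives something like a hundredfold higher day-one levels. That is an empirical advantage with an unknown trigger, and it may vary between facilities. Specify 20 mg ampicillin sodium salt in 50 µL sterile water by oral gavage, once, for both arms, followed 24 hours later by 5 × 10^7 CFU. Run a few vehicle-only mice first, and start the compound test once they go from low lipocalin-2 to far above 200 ng/g, with colitis on cecal sections.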